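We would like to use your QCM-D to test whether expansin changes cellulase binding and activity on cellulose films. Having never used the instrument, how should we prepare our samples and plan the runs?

I'd run binding and hydrolysis as separate experiments, because the instrument senses total coupled mass, including water, so enzyme arriving and cellulose leaving can cancel out. Measure binding at about 10°C or with an inactive cellulase, and hydrolysis at 30 to 40°C. Book a first day for training and cellulase alone.

For films, spin-coat cellulose nanofibrils onto cleaned sensors primed with polyethyleneimine, dry at 80°C and soak overnight in buffer. These retain native cellulose structure. Regenerated films are smoother and digest faster, but are less representative of fibres. Allow one fresh film per channel per run, plus spares from the same batch.

Make one large batch of buffer, such as 50 mM acetate at pH 5, and exchange both proteins into it, since traces of glycerol, imidazole or salt give shifts that resemble binding. Start with 10 to 50 µg/ml of each protein, spun before use, and bring about 4 ml per channel for a 30-minute injection at 100 µl/min. Filter and degas the buffer, and keep solutions slightly warmer than the chamber, because bubbles are the commonest way to lose a run.

Flow buffer until drift is below about 1 Hz in ten minutes. Apply expansin for 30 minutes, rinse, apply cellulase, then stop the flow and follow digestion for several hours before a final rinse. Compare this with buffer pretreatment, BSA pretreatment and expansin alone, using at least three films each and rotating channels. If expansin rinses off readily, inject it together with the cellulase. An inactive expansin mutant is an even better control than BSA.

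Record frequency and dissipation at several overtones. Frequency falls with binding and rises with digestion, while increased dissipation suggests a softer or more swollen film. Compare the initial drop and the steepest recovery slope, using viscoelastic modelling for mass if the overtones spread apart. Save the outflow for a sensitive sugar assay, too, because fibrils detaching can look just like hydrolysis.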